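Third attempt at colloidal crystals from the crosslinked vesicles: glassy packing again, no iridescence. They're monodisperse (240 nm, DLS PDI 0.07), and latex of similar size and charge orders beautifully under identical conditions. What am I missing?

My best bet is that they aren't monodisperse enough. Crystallisation usually needs a size spread below about 5 to 7%, and a DLS PDI of 0.07 can hide several times that. PDI underweights small particles, and its square root isn't a reliable width. Size several hundred vesicles by microscopy, ideally cryo-TEM, alongside the latex, looking for small spheres too. SAXS at about 1% w/w can also give the radius spread from a vesicle fit, though it can miss those spheres.

- If the spread is broad or spheres are mixed in, fractionate by density gradient centrifugation and use the narrowest cut, judged by microscopy or SAXS because PDI can rank cuts backwards.
- If they're uniform but buckled in SEM of the deposit, crosslink further or assemble them wet in deionised water.
- If they pack regularly when wet but remain colourless, the water-filled shells probably lack optical contrast. Check for Bragg peaks by SAXS and view against black.

If fractionation costs too much material, grow shells on uniform silica and etch out the cores.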